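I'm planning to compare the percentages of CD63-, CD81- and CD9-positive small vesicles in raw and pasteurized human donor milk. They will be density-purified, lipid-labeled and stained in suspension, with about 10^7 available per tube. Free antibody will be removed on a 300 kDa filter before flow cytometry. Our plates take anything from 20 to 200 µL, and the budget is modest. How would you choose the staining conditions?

Most people would worry first about unbound antibody adding background, but your filtration step is there to deal with that. I would think harder about the freedom to pick any reaction size. The usual approach is to choose a small one and raise the reagent until the readout levels off. Such a plateau can sit well below complete labeling, because it tests nothing about volume or sample load.

CD63 on melanoma vesicles behaves this way. With 10^7 vesicles and 10 µg/mL antibody, expect a 25 µL reaction to find only a fourth as many positives as a 100 µL one, with little gain from twice the concentration. CD81 and CD9 escape the effect. Since the reason is unknown, I can't say whether milk vesicles or your clones will follow suit. If they do, you would understate CD63, and couldn't assume that raw and heated samples were understated equally.

Let a pilot choose the volume and vesicle input separately for each marker, using both kinds of milk. As provisional starting points for 10^7 vesicles, take 10 µg/mL in 100 µL for CD63, 5 µg/mL in 25 µL for CD81, and 2.5 µg/mL in 25 µL for CD9. Then compare both volumes over 2.5–20 µg/mL, with inputs down to 2.5 × 10^6, gating on an isotype at each dose. Keep the least expensive setup whose positive percentage doesn't rise with more antibody, more volume or fewer vesicles, and hold it fixed across donors.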